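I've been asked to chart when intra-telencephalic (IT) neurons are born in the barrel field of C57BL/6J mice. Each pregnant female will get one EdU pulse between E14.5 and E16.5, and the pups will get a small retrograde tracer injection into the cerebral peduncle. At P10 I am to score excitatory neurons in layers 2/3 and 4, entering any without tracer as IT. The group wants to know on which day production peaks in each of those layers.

The rule defines IT by a missing label, so I should think about what else could be missing it. In newborn somatosensory cortex, a small peduncle injection mainly reaches neurons born at E13.5 and skips essentially all of those born at E12.5. Callosal tracing skips that early group too. In the deep layers, then, an unlabeled cell could be an extra-telencephalic (ET) neuron that the injection never reached, and calling it IT could distort birth order. For that job I would fill the callosum at P5 and leave untraced cells unclassified.

My counts, though, come only from excitatory neurons in layers 2/3 and 4. Those layers hold no ET neurons, so there are none for the tracer to overlook. Every cell I score is IT whether or not it crosses the midline, and a second surgery would add nothing to that assignment.

I'll draw the lower border of layer 4 carefully, count the tracer-negative excitatory neurons above it as IT, and plot the EdU-positive ones by pulse day as planned.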